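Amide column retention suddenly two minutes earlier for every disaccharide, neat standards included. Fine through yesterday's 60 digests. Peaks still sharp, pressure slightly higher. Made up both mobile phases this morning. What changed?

Most likely, this morning's organic mobile phase contains too much water. Water is the strong solvent on an amide column, so a few percent extra can move disaccharides by minutes. It also raises viscosity, which fits the higher pressure and sharp peaks.

Remake both bottles, measuring acetonitrile and aqueous portions separately, since topping up to volume gives a different composition. Check that the lines are in the right bottles, prime, equilibrate for at least 20 column volumes and inject a standard three times. If any of yesterday's mobile phases remain, try those first, as restored retention settles it.

The next candidate is the buffer. Lower salt concentration generally reduces retention of sulfated disaccharides, and a pH error can shift them too. Suspect this if the spacing between differently charged species has changed, and check the stock, dilution and pH adjustment. If retention instead creeps back with each injection, the column just needed longer to equilibrate.

Should correct solvents fail, test the pump's proportioning by running premixed starting eluent through one line and comparing pressure with the pump's own blend. Only then would I blame residue from the digests and wash with 50:50 acetonitrile and water before re-equilibrating.

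Leave the integration windows alone, and prepare future mobile phases by weight, which makes retention more reproducible and leaves a record.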